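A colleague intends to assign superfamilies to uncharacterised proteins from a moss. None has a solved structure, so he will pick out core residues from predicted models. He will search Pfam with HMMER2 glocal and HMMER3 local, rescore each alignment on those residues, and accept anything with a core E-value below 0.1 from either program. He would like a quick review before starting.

The step to examine is the use of 0.1 for both programs. For SCOP sequences rescored this way against Pfam, that threshold admits many wrong hits, and HMMER3 needs a cutoff some 100 to 1,000 times tighter to pass the same share of them as HMMER2. That gap has not been established for proteins lacking known structures, so a count should decide the matter here.

He should gather a few hundred proteins of known superfamily, as similar to the moss set as possible, and put them through his exact procedure, predicted cores included. After listing all the Pfam models belonging to each superfamily, he can mark hits to other models as wrong, looking over the strongest in case they are real relatives. For a series of cutoffs, he should tabulate each program's share of wrong hits passing, wrong hits per protein and correct hits lost.

If verified errors are similar and acceptably few at a common threshold, he can use it for the moss. Otherwise he should fix a tolerable number of errors per protein and set each program's cutoff to meet it.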